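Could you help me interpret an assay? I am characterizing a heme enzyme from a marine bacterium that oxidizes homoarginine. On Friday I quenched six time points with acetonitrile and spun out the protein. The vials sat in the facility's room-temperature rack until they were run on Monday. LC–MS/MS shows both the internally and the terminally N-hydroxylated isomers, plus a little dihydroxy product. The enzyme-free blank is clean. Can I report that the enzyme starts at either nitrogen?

Your vials spent a warm weekend holding a dihydroxyguanidine. Such compounds can shed a hydroxyl unaided, and losing the one installed first leaves an isomer your enzyme may never make. Your blank cannot reveal this because it never contained dihydroxy product. The evidence comes from one arginine enzyme, so test it for homoarginine.

1. Repeat the time course with an internal standard, injecting each sample after the same short delay. Distinguish the isomers with fragments verified against standards.
2. Keep those protein-free supernatants at room temperature and reinject them after several hours, a day and a week. This is the key step, since any isomer that grows while the dihydroxy compound shrinks has a nonenzymatic source.
3. Use calibrated concentrations to judge whether that conversion is fast enough to explain the fresh samples, remembering that the rate may differ before quenching.
4. Give the enzyme each isomer separately, and check whether either lags behind the dihydroxy product early on.

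Hold off on claiming two starting sites unless both isomers clearly exceed what breakdown could supply.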